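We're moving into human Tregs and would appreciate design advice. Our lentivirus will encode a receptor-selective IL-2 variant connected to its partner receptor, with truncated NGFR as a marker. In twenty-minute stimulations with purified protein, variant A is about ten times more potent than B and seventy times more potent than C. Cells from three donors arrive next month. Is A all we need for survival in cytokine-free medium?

Twenty-minute potencies arise from a short encounter between free ligand and waiting receptors. They miss what days of permanent attachment do to receptor availability. As a fusion, C could sustain your cells while A leaves them effectively starved. That possibility rests on limited mouse evidence, so human cells need their own screen.

Build A, B and C, each with several glycine-serine and CD25-derived linkers sized to your structural model. Optimizing the linker on A alone could hide C's best configuration.

For each donor, withdraw IL-2 and run fed and unfed controls. Check phospho-STAT5 as expression first appears and near day three, in both NGFR-positive cells and their negative neighbors.

Base your choice on the NGFR-positive share at withdrawal day five divided by the share at day one, corroborated by Bcl-2 and proliferation dye. Exclude anything that activates neighbors. If A is flat throughout, examine transgene RNA, SOCS2, CISH and surface versus total fusion before redesigning it.

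Finally, confirm normal responses to native gamma-chain cytokines and plan Treg-restricted expression, so contaminating effectors gain no advantage.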